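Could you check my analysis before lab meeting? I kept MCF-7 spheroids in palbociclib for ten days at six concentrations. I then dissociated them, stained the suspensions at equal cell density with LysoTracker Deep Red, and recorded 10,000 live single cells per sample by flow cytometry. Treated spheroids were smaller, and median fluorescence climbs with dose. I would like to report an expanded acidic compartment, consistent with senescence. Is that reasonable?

The important detail is that you stained and measured individual live cells after dissociation. Your median describes a typical surviving cell, however large its spheroid was.

Spheroid size would matter if you were summing fluorescence over intact spheroids. In that format, after two to four days of drug, Deep Red mainly reports the amount of viable outer tissue. Its total declines with ATP, and expecting a senescence peak would mislead you. Your measurement contains no such sum, so the conventional interpretation is reasonable.

Proceed as you intended. Apply consistent debris, singlet and viability gates, making sure that they retain enlarged cells. Subtract the median of an unstained sample at each dose, because senescent cells can be more autofluorescent. Divide by the corrected vehicle median, and plot that ratio against dose for each independent culture.

Report the result as more acidic compartment signal per cell, noting that larger cells may contribute. To establish senescence itself, add β-galactosidase staining and test whether the arrest persists after you wash out the palbociclib.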